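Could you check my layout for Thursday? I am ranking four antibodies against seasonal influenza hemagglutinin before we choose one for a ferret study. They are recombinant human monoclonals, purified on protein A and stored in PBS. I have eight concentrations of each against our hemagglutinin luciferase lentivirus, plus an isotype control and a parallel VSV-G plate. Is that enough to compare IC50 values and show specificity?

Yes, keep VSV-G and run it as planned. Nonspecific inhibition of that envelope is a concern when ferret serum is in the wells, but you are testing purified antibodies in buffer. For each virus, subtract background, divide by the background-subtracted no-antibody signal, and multiply by 100. Fit those percentages against log concentration to obtain each IC50. An antibody that inhibits the hemagglutinin virus while sparing VSV-G can be read as specific, provided the isotype control is inactive as usual.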